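You might see the marker O4 appear on rat fat stromal cells and announce that you had turned them into myelin-forming cells. You would be overcounting. A single added factor, Sox10, induces O4 in flat cells that haven't fully converted, and a fair count needs a better marker together with the right branched shape.

Now take a mouse line, Aldh1l1-CreERT2, used to delete genes in the brain's astrocytes. It also works in Schwann cells, which wrap nerve fibres in the tongue, so nerves that you thought untouched can lose the protein too. In both cases, a badge of identity is worn by cells that nobody had allowed for.

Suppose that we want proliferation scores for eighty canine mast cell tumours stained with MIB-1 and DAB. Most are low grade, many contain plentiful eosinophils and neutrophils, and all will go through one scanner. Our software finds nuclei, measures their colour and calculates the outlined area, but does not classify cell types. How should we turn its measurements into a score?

Our badge would be a brown nucleus, so ask who else wears it. Granulocytes do, like the half-converted cells and the Schwann cells. You might expect these nondividing cells merely to dilute the score, but they often stain weakly and nonspecifically. When they score positive more often than the slowly cycling tumour cells, the percentage rises, and an inflamed tumour passes for a fast one. Dividing by area leaves them in the count.

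Unlike our earlier examples, this one offers a handle in the faintness of the unwanted signal. Measure DAB in the centre of each nucleus. On a scale from 0, the darkest, to 255, begin by calling values below 70 strong. Adjust on inflamed slides until granulocytes are excluded and clearly labelled tumour nuclei remain. Report strong nuclei per square millimetre, keeping the other counts because some cycling tumour cells are pale. This appears to reduce the bias, but to confirm tumour identity, double-label for KIT and Ki-67.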